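At certain edges of silenced chromatin in fly cells, the DNA-packaging protein H3.3 forms a peak. Such peaks usually indicate rapid exchange, yet direct labelling shows slower exchange here than nearby. Possibly H3.3 is plentiful because it stays longer.

Conversely, cytochrome c can be deceptively scarce. It escapes from damaged mitochondria, but in brain immune cells its cytosolic level can understate the damage, probably because it is carried off in vesicles. In both cases, length of stay is confounded with rate of arrival.

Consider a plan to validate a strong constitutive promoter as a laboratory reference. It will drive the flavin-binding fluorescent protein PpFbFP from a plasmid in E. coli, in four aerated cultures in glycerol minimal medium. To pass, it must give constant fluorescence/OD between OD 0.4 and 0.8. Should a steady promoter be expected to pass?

This test also equates an amount with a supply, although losses can lower one without touching the other. Like cytochrome c, the reporter can vanish from the measured pool, in this case by degradation. Flavin shortage may further reduce the signal. Both PpFbFP and EcFbFP can drift downward under these conditions, so a steady promoter may well fail.

The validation should instead use iLOV, alongside YFP or GFP with identical promoter, vector, host and aerobic conditions. Subtract background, then fit the logarithm of fluorescence/OD against time. Slopes near zero indicate steady state, and a decline counts against the promoter only when the benchmark shares it.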